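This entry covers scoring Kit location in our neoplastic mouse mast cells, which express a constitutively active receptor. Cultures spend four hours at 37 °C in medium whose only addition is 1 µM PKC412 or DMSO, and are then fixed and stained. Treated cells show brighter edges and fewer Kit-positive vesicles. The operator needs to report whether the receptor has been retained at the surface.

Bright edges develop because inhibiting Kit's kinase slows its internalisation.

1. Review the treatment record. Clathrin blockade can reroute active Kit towards rapid degradation, requiring filipin as well and a mature-receptor blot. These cultures received no clathrin blocker, so standard scoring applies.
2. Image both groups with identical settings, so that intensities are comparable.
3. Subtract background and divide edge fluorescence by whole-cell fluorescence, to allow for differing expression. Report an increase as retention of inhibited Kit.
4. Confirm the response in each new line, since timing varies and laboratories' findings are mixed.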